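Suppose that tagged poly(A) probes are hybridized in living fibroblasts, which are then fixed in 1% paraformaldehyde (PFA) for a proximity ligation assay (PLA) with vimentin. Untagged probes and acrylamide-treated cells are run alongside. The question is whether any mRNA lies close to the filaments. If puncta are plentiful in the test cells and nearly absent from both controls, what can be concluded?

Most readers will first suspect stray antibody binding, but that would also produce puncta with untagged probes.

A subtler feature is that a fixative customary for one partner is being used in an assay that needs two. Such a choice can reduce the joint signal even when each partner stains well. With live-hybridized probes and vimentin, PFA gives fewer puncta than methanol followed by acetone, possibly because crosslinks hide epitopes or hinder the reaction. These cells may well be undercounted.

To mislead, however, an undercount must either erase a signal or be read as a quantity. This question asks only whether proximity occurs, and missed contacts cannot account for the puncta that remain. Those depend on the tag, and disappear when the filaments are dismantled. Keep the PFA protocol, report the test cells beside both controls, and conclude that some poly(A)+ mRNA lies close to vimentin filaments.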